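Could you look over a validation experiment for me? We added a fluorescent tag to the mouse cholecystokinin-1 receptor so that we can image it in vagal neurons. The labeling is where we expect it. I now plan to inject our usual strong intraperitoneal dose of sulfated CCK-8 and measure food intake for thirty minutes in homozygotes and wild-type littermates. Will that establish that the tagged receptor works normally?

It will only exclude complete loss of function. Enough agonist, even a natural one, can drive a less sensitive receptor to a full response. With humanized MC4R, for example, a deficit visible near 40 pmol of intracerebroventricular α-MSH can disappear by 200 pmol. Those amounts rest on limited evidence, and your receptor needs its own titration.

Keep CCK-8, since mice make it. Pilot it in wild-type littermates in three- to fivefold steps, and find the smallest dose that reliably reduces intake. This choice matters most. Then give both genotypes vehicle, that dose, and five times that dose. Normalize intake to each mouse's baseline and test the genotype-by-dose interaction, because significance in just one genotype does not establish a difference.

A deficit only at the lower dose means reduced sensitivity. If the tagged mice fail at both, try a potent synthetic agonist and check that the receptor reaches the cell surface. Raise the lower dose if littermates do not respond, and reduce it if every group given peptide responds maximally.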